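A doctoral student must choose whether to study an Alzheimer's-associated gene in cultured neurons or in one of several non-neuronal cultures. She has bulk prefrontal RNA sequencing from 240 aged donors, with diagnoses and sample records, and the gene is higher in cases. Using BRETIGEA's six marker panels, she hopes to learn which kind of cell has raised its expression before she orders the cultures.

**1. How should she decide which cell types can enter the model?**

She should test each panel's coherence and stability. She takes the median pairwise Pearson correlation of its top 100 genes, for which 0.1 is weak and about 0.4 is informally adequate. She then correlates abundance estimates from 100 random draws of 50 genes out of the top 500, or 25 out of 250 for oligodendrocyte progenitors. Panels failing both tests are excluded.

**2. Why not simply offer all six as candidates?**

Estimators produce numbers even without a shared signal. The progenitor panel typically fails in aged cortex, leaving five usable types. Assigning her gene to progenitors through that score could send her to the wrong culture. Excluding it leaves their role unknown.

**3. How does she get from there to a culture?**

Adjustment alone cannot locate the change. She models linear-scale expression on diagnosis, batch, RNA integrity, age, sex, the retained abundances and diagnosis-by-abundance interactions. A positive interaction nominates a cell type. Most such findings fail to recur, so she should check an independent cohort before ordering.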